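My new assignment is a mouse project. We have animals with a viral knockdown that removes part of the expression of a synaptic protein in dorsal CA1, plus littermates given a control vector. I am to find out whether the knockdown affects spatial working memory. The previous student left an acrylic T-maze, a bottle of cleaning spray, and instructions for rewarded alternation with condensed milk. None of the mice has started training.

A knockdown leaves the circuit partly working, so I should ask what else could carry a mildly impaired mouse to the milk. It could remember a scuff or seam in the sampled arm. Spray will not remove those, and normal scores could conceal a real loss.

I will therefore schedule stationary and rotated testing from the beginning, using a symmetrical four-arm maze with the arm opposite the start closed. After about twelve ordinary sessions, the mice get at least four practice sessions with rotation. Between sample and choice I will lift the mouse, give the maze a quarter or half turn in an unpredictable direction, and move the barrier. The release point stays put in the room, and milk goes at the room location opposite the sample. I must mix the angles, since constant half turns would reward returning to the same physical arm.

Delay and handling will match across versions. The support for this is limited and comes from rats, so I will first confirm that control mice stay well above 50%. Any deficit could reflect greater difficulty, and directional cues remain, so I cannot call it a landmark deficit.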